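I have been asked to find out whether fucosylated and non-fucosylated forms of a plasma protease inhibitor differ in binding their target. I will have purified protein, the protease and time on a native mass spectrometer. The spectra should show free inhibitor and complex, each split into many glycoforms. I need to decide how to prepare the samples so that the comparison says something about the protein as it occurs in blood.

Most people would first strip the sialic acids with neuraminidase for cleaner spectra. But that erases the extra elastase complex given by monofucosylated M1V alpha-1-antitrypsin, even though its fucose stays put. My inhibitor might behave similarly, so I need measurements before and after digestion.

For each genetic variant, I will divide complex intensity by free intensity, then divide the monofucosylated form's value by its non-fucosylated partner's. Both aliquots get the same substoichiometric protease dose, with independent repeats. If they differ beyond scatter, I will judge native binding from the untreated one.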